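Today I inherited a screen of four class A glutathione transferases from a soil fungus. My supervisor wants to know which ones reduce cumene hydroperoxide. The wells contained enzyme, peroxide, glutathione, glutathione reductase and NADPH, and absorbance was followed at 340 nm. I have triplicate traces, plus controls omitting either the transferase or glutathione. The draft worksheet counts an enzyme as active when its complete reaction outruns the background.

Before accepting that rule, I should ask whether it could throw away a working enzyme. It could if we were screening for cleavage of 4-methylumbelliferyl acetate. Fungal class A isoforms can manage that slowly without glutathione, and adding it helps some but makes others undetectable. That job calls for separate verdicts in the two conditions, with the glutathione-free reaction kept for ligand inhibition.

These wells, though, measure peroxide reduction through glutathione reductase. Glutathione supplies the electrons, and NADPH is consumed as the oxidized glutathione is recycled. Leaving glutathione out breaks the chain that produces the signal. Those wells really are negative controls, and any drift in them is background.

So the worksheet's rule is fine. I'll fit the early linear fall in absorbance and subtract the rate without transferase, since peroxide also oxidizes glutathione directly. Dividing by 6.22 mM⁻¹ cm⁻¹ and the well's path length gives the rate of NADPH consumption. Then I'll normalize to protein and report the isoforms whose net rates clearly exceed the replicate scatter.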